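Does a mild solution guarantee a harmless step? In fluorine-18 labelling, fluoride can be washed off a cartridge with a neutral salt, yet the amino acid being labelled may still lose its handedness on heating, probably because the wash carries base along. Conditions that look gentle can generate forms that nobody intended.

**Exercise**

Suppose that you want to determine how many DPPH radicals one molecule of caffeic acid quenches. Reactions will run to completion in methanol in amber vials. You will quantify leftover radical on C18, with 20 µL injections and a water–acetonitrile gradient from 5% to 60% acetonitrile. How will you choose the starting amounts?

**Solution**

Water and acetonitrile look as innocent as the neutral salt, but this separation also makes a new form. It reduces DPPH to DPPH-H, sometimes leaving no radical from a 1 mM injection. Charging that loss to caffeic acid would overstate the number quenched.

First inject DPPH alone, at 0.5–3 mM, through the same gradient. Find where the area ratio of radical (517 nm) to DPPH-H (330 nm) becomes constant without detector saturation, and start above that, probably at 2.5 mM. Some loss persists there, so convert areas to concentrations using the calibration line with its intercept. Add only as much caffeic acid as leaves the remaining radical inside the calibrated range.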